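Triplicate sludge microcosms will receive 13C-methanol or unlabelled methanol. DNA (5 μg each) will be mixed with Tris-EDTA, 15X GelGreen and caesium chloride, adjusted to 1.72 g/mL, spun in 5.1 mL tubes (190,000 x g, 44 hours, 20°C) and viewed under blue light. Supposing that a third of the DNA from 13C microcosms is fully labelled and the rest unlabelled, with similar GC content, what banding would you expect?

In caesium chloride, DNA collects where its buoyant density matches that of the gradient. Unlabelled DNA sits at roughly 1.70–1.73 g/mL, depending on GC content, and full 13C substitution adds about 0.036 g/mL. A starting density of 1.72 g/mL suits this range, and 44 hours at 190,000 x g is a reasonable run for reaching equilibrium. Since the two populations have similar GC content, base composition will not cancel the isotope difference, and without partly labelled DNA there should be little material between them.

Bound GelGreen could lower the DNA's density, so it is worth asking whether the dye could distort the pattern. To create or erase a second band, it would have to bind very differently to the two populations. However, 13C does not appreciably alter dye binding, and heavy and light DNA share the same solution within a tube. Every tube also receives the same dye concentration and DNA mass, including the controls. Any shift should therefore move the bands together and preserve their separation, and a gradient spanning roughly 0.2 g/mL leaves room for such movement.

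The labelled tubes will hold about 3.3 μg of light DNA and 1.7 μg of heavy DNA. Both amounts should be visible with GelGreen under blue light once concentrated into bands. Their spacing should be a few millimetres to roughly a centimetre, depending on rotor geometry.

I would expect a single band in each unlabelled-methanol tube and two bands in each 13C tube. The upper band will lie level with the control band, and the lower, 13C-labelled band will be about 0.036 g/mL denser and roughly half as bright.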